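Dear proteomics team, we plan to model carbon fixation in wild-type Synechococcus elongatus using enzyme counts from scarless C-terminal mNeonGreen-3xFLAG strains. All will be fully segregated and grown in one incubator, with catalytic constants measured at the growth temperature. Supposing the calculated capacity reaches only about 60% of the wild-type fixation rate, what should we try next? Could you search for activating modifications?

Leftover untagged chromosomes are the usual suspect for low counts, but full segregation excludes them. Look instead at where the model borrows numbers from engineered cells to explain ordinary ones. Making a molecule visible can also change how much accumulates, and any calculation inherits the difference.

Your capacities would describe the fusion strains, while the rate to be explained belongs to the wild type. Scarcer fusions could send you hunting for an activator that doesn't exist.

With this tag in S. elongatus, expect about half the native protein level, even for Calvin cycle enzymes. The evidence is limited, and degradation is only a suggested cause, but doubling the counts would cover your shortfall. Send us whole-cell lysates from about four cultures of each limiting enzyme's strain, with four wild-type cultures grown alongside. We will compare shared native peptides, normalized to the bulk proteome. Divide each count by its tagged-to-wild-type ratio, and rerun the model before ordering a modification search.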